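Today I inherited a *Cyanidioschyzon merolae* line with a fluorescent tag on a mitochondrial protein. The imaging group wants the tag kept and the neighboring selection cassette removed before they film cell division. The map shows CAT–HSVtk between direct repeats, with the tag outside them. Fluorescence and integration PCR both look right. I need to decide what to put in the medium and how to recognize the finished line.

My reflex with HSVtk is ganciclovir, but I cannot assume it carries across these algae. It is effective in *Galdieria*, yet marked *Cyanidiococcus* keeps dividing in it and can bury the few recombinants.

I will start with 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk converts into a thymidylate synthase inhibitor. That removal strategy has worked in *C. merolae* too. The reference dose of 10 µg/mL and the timing belong to one *Cyanidiococcus* background, though, so I must confirm them here.

I will put the tagged line and wild type in acidic MA lacking chloramphenicol, at 0, 2.5, 5, 10, 20 and 40 µg/mL. After a week, I will pick a concentration that kills most tagged cells and spares wild type. If I only see slower growth, I will test another HSVtk substrate.

The collapsed culture stays in the incubator, with regrowth provisionally expected near day 21. Because kinase mutants could also survive, each isolated clone must show excision by flanking and internal cassette PCR and be chloramphenicol sensitive again. Finally, I will check that it still fluoresces.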